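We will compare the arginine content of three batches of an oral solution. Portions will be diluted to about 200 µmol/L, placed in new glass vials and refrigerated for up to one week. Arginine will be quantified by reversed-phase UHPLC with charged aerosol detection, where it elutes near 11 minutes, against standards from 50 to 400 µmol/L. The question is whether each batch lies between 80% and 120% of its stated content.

The glass vials will be used as supplied. Unwashed glass is a concern when dilute arginine is measured by anion exchange with pulsed amperometric detection. There, arginine is barely retained and overlaps a peak that at least one supplier's glass produces, adding a few µmol/L over a refrigerated week.

This assay uses a reversed-phase separation. Glass gives growing peaks here too, but they emerge in the first few minutes, well ahead of arginine at 11 minutes. Freedom from vial bias is inferred from that separation, and no early-eluting compound is being reported. The working concentration is also far above the quantification limit of about 10 µmol/L.

Each sequence will include the routine water blank, calibration standards and a check standard. We will fit a calibration curve that allows for the detector's nonlinear response, read three independent preparations per batch against it and multiply by the dilution factor. No vial correction will be applied. A batch will be accepted if its mean lies between 80% and 120% of the stated content.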